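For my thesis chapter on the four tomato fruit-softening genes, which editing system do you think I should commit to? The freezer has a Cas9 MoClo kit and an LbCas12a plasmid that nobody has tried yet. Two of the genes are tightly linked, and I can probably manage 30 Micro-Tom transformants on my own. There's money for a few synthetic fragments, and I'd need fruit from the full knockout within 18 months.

I'd commit to the Cas9 MoClo kit. Cas9 multiplexing is well established in tomato, whereas an untested LbCas12a may edit poorly at culture temperatures and cost you months.

Use two guides per gene in early coding exons or just upstream of essential catalytic residues, checked against the Micro-Tom sequence. Give each its own U6 promoter if the kit allows, or spend your synthesis money on two tRNA arrays of four guides. Put each gene's guides on different arrays so that one failure doesn't spare a gene.

The linked pair should decide which plants you keep, because separate mutations will rarely recombine onto one chromosome. Sequence all 30 transformants and favour diploids with both copies of both linked genes disrupted. The other two can be fixed by selfing. Also run a PCR across the pair, since a deletion between them could remove neighbouring genes.

Allow two months for cloning, four to five for transformation, three for seed and four for T1 fruit. That leaves just enough for a T2. Aim for two or three independent lines, with regenerated wild type controls.

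Sequence your first calli or shoots so that you can replace failed guides early, and tag fruit at breaker so that firmness is compared at the same ripening age.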